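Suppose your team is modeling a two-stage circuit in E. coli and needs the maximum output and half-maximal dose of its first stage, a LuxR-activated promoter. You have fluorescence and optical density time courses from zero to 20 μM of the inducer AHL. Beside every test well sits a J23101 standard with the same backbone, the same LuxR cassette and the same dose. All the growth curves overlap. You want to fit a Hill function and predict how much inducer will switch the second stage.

Your prediction depends on a choice you make before fitting anything. If you divide each well by its neighbor, you assume that J23101 ignores the treatment. Yet LuxR with AHL can repress it, mildly in the nanomolar range and severalfold at your top dose. When the standard loses a fraction r, your ratio rises by 1/(1 − r). The curve can then keep climbing after the real promoter has saturated. You overestimate the maximum, misplace the midpoint, and may predict switching that never happens.

So take background-subtracted fluorescence F and density OD, and average S = (dF/dt)/OD across exponential growth. Divide every test value by one number, S for the standard given solvent alone. Fit those Relative Promoter Units, and say that your standard had LuxR but no AHL.

What are the dosed neighbors good for? They diagnose the problem, through r = 1 − S(dosed)/S(undosed). The repression is specific if it disappears without LuxR and spares a PlacIQ control. We know little about how it varies between systems, so measure yours.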